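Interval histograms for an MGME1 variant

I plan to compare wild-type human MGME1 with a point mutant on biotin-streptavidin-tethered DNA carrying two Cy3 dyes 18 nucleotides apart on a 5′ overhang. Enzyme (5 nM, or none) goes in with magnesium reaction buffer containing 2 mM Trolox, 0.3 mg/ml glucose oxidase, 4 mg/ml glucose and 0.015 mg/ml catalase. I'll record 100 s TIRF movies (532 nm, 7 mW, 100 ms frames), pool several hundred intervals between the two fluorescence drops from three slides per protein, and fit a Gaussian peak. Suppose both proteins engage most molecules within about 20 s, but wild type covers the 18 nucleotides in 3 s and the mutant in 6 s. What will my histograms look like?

Your rates work out to 6 and 3 nucleotides per second, giving intervals of 30 and 60 frames. Both are well resolved, and engagement within 20 s leaves ample movie time.

The competing clock is photobleaching, which also gives stepwise drops. To dominate, it would need a dye lifetime comparable to the 10 to 25 s spent waiting and digesting. With Trolox, oxygen scavenging and modest illumination, Cy3 should last roughly minutes. Taking 200 s as a rough figure, only 1.5 to 3% of second dyes bleach during the interval. Perhaps a tenth of molecules lose a dye beforehand, but those give scattered intervals that barely move a peak. Your no-enzyme movies will measure this background. The 22 mM glucose also far exceeds the roughly 0.25 mM dissolved oxygen, so protection should last in a closed channel.

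Expect two distinct peaks, near 3 s for wild type and 6 s for the mutant, over a low background. If 18 similar sequential steps set the timing, the standard deviations will be roughly 0.7 and 1.4 s, with pauses and differences between molecules adding width. Both will have a mild right tail and overlap somewhat, but Gaussian peak fits should recover the twofold slowing.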